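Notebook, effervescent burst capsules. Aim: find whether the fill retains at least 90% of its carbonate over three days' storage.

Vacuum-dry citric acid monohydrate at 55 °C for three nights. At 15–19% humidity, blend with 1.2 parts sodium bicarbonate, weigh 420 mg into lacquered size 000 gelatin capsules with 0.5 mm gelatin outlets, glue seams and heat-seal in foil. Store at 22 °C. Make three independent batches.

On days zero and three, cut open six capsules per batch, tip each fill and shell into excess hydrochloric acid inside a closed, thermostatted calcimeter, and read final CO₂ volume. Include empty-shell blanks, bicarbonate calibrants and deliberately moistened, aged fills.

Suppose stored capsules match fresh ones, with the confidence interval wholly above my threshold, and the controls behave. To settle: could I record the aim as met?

The first thing to size up is the loss you need to detect. Taking the ratio by weight, each fill holds roughly 230 mg of bicarbonate, enough for about 65 mL of CO₂. A 10% loss is therefore 6 to 7 mL, which a thermostatted calcimeter should resolve comfortably.

Water could plausibly cause such a loss. Your drying should remove the acid's water of crystallisation, but a size 000 gelatin shell may bring roughly 20 mg of water inside the foil, and the reaction makes more once it starts. That is a reason the capsules might fail, though, and your test includes the real shells and packaging. Any damage from that water within three days would appear in the result.

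Could reacted fill still give a full reading? That would require the released CO₂ to reach the calcimeter. The capsule holds only about 1.4 mL, and you cut it open first, so trapped gas escapes. The shell's moisture could dissolve only hundredths of a millilitre at atmospheric pressure, and sodium citrate yields no gas with hydrochloric acid. Neither could conceal several missing millilitres, and the moistened, aged fills check directly that degradation lowers the reading.

Some CO₂ will stay dissolved in the assay acid, but the bicarbonate calibrants share that loss. Excess acid ensures that citric acid cannot limit the yield, while reading the final volume makes slower dissolution of caked powder unimportant. Adding the shell recovers adhering powder, and the blanks cover its own contribution. Any reaction during blending precedes your baseline and falls outside the storage question.

I see little risk of a false pass, so with the results you describe, I would be confident in recording the aim as met, with no change to the method. State that the fill retained at least 90% of its day-zero carbonate, measured as acid-releasable CO₂, after three days sealed in foil at 22 °C across three batches.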